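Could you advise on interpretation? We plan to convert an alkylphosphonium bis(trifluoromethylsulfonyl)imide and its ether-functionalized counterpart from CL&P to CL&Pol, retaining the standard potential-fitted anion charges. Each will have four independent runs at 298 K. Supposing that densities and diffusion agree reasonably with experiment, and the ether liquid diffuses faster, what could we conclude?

Reply: Inherited charges sometimes fail once dipoles can respond to them, probably because an exterior fit leaves inner atoms poorly constrained. Tetracyanoborate with CHELPG charges clusters and diffuses about four to seven times too slowly, even while ranking cations correctly. It needs atomic dipole moment corrected Hirshfeld charges, with Lennard-Jones scaling limited to cation–anion pairs.

That failure depends on the particular anion's charges being unsuitable, however. Yours is bis(trifluoromethylsulfonyl)imide, whose standard model is acceptable in these phosphonium liquids at 298 K.

If the difference exceeds the uncertainty across runs, you can conclude that the model captures the greater mobility of the ether liquid. Keep your charges, and report the coefficients and their ratio with error bars.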